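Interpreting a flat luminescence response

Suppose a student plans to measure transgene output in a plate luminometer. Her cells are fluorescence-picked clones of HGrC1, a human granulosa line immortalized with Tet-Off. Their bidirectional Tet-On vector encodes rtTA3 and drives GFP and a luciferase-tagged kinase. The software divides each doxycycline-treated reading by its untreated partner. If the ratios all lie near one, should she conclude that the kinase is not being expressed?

A ratio near one fits two dark wells or two bright wells equally. In this host, Tet-On clones can express without added doxycycline. The probable explanation is tTA retained from immortalization, which binds Tet operators when the drug is absent, though fluorescence picking may also enrich for leaky integrants. Whether doxycycline will raise, lower or leave that baseline unchanged is not established.

The student should return to the raw counts, adjust for cell number, and compare untreated clones with parental cells. Background counts in both conditions suggest little expression. High counts in both mean that the promoter was already on, and that neither well is an off control. Piloting both conditions before cloning can give early warning of this.

If counts are high and continuous expression suits her question, she should confirm the kinase by immunoblot and compare each clone with a GFP-only line selected the same way. If she needs a defined start time, she should first try a tTA-free host or an unrelated switch.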